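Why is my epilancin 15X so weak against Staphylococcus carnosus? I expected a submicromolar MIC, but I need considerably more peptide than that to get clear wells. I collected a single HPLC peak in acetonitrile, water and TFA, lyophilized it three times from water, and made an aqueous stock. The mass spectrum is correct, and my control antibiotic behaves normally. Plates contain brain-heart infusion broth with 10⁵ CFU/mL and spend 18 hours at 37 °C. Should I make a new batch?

What stands out is that all three dryings were from water. They removed free TFA, but the positively charged residues kept their trifluoroacetate partners. It is easy to dismiss this because micromolar trifluoroacetate does not bother the bacteria, yet it can make the peptide itself perform much worse. Subtracting its weight, roughly 30% of the peptide's own, is no substitute for removing it.

Try rescuing this batch. Keep an aliquot, dry the remainder and redissolve it in 2 mM HCl at 3 mL per mg. Freeze with liquid nitrogen, lyophilize overnight, and repeat with fresh acid at least twice. Do not try to hurry things with concentrated acid, as the dehydroamino acids may suffer. Water comes last, followed by a new concentration measurement.

Under your conditions, the chloride salt should inhibit at around 0.16 µM. There is no firm figure for the improvement, so run your old aliquot alongside, in replicate at equal molarity. If activity stays poor, look for leftover trifluoroacetate by ion chromatography. A correct peptide mass cannot exclude it.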